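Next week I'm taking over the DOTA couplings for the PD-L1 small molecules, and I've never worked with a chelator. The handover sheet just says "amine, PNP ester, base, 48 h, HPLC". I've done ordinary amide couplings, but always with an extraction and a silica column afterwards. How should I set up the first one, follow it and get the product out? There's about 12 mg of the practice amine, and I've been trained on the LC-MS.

Run it like an ordinary active ester coupling, but skip the extraction and silica, because the product is very polar and goes straight onto reverse phase. The other difference is that DOTA picks up stray metals, so use plastic spatulas, polypropylene tubes and ultrapure water.

1. Start with about 5 mg of amine, leaving enough for a repeat. Record LC-MS traces of both starting materials, and let the ester warm to room temperature before opening it.
2. Dissolve the amine in about 0.2 mL of dry, fresh DMF, aiming for roughly 50 mM. Old DMF contains dimethylamine, which consumes the ester.
3. Add 8 equivalents of DIPEA, plus enough to neutralise any amine salt, then 1.5 equivalents of DOTA-PNP. Cap and stir at room temperature. Yellow colour is normal and comes from released nitrophenol. A little DMSO helps if things won't dissolve.
4. At 2, 24 and 48 hours, dilute 1 µL into 200 µL of water/acetonitrile with 0.1% formic acid for LC-MS. The product is 386 Da heavier than the amine and often shows mainly as the 2+ ion. Hydrolysed DOTA appears near the solvent front at m/z 405, and nitrophenol gives a strong UV peak.
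5. Judge progress by loss of amine in the UV trace. If it stalls with ester remaining, warm to 40 °C. If the ester has gone, add another equivalent.
6. Once the amine has gone, look for later peaks 121, 242 or 363 Da above the product. These are conjugate carrying extra nitrophenyl groups, which heat removes. If you see them, stir the still basic mixture at 70 °C for about 3 hours, testing an aliquot first if the compound might be fragile. Cool and check that they have become product.
7. Dilute to about 3 mL with water containing 0.1% TFA, check that it's acidic, and filter. If it clouds, add a little acetonitrile before filtering.
8. Purify on semi-prep C18, starting with 10 to 60% acetonitrile over 30 minutes with 0.1% TFA. Inject a small portion first, and keep everything until you've found the product.
9. Check fractions by LC-MS, freeze-dry and store at −20 °C. Expect a few milligrams of TFA salt.

An extra peak 53 Da above the product is the iron complex. If possible, get an old trace and the HPLC method from your predecessor before they hand over.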